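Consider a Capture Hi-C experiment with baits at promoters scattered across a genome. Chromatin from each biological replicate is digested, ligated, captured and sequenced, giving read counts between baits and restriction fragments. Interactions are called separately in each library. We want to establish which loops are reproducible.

A loop raises contact frequency across several neighboring fragments. Each library samples few ligation products per fragment, so chance helps decide which one gets called. Requiring identical fragments therefore demands that the noise repeat along with the loop.

Callers handle this noise differently, giving exact agreement from below 10% for ChiCMaxima to roughly 50% for GOTHiC. Agreement alone thus cannot rank loop quality.

If position is uncertain, matching must allow for distance. After excluding trans and bait-to-bait contacts, define for each call at position x:

d(x) = min |x − y|,

where y ranges over the same bait's calls in the other replicate. Choose a tolerance T from the distribution of d, typically 20 kb. Exact agreement is the fraction of calls with d = 0, and tolerant agreement is the fraction with d ≤ T. Report both with their denominator, and retain calls supported in every replicate.

The price is resolution, since 20 kb can contain several enhancers. The benefit varies among laboratories, so verify it by comparing quantile-normalized, smoothed profiles for shared peaks.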